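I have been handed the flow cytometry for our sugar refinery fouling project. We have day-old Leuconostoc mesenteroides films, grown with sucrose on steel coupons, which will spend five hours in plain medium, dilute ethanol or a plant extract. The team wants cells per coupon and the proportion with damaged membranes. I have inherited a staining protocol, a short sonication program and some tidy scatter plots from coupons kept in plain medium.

Both outputs require each event to be roughly one cell, and those plots say nothing about treated films. My instinct is that inhibited films should fall apart more easily. Yet stressed Streptococcus mutans biofilms can become harder to sonicate within four hours, apparently because an induced lectin grips the glucan already there. Little growth would be needed for that. I don't know whether Leuconostoc does anything similar, so I should look.

If it does, my singlet gate would throw away clumps mostly from treated coupons. I would undercount those groups and judge membrane damage from whichever cells came loose.

I'll take spare coupons from all three conditions through 4, 8, 12 and 16 cold cycles of ten seconds each. In at least three transmitted-light fields per sample, I'll divide the area of objects bigger than a pair by total cell area. Whichever condition clears last sets the program for everyone, at the fewest cycles that suffice.

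Sonication can itself damage membranes, so I'll also check that the chosen program leaves control viability and staining unchanged.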